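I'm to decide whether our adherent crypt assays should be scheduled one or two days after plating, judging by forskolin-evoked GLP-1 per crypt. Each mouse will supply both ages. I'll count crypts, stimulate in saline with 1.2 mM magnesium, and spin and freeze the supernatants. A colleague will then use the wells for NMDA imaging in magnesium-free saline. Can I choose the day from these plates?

Differences between mice would be the usual objection, but each supplies both ages.

What catches my eye is an attached layer going into a new solution, where a weak hold can fail. Macrophages lining embryonic brain cavities come away during staining, so later counts read low. Crypts can likewise lift without Mg²⁺, and a lysate collected afterwards would be short of hormone.

But loss can only distort what is measured during or after it. My counts will be recorded and my samples frozen before the Mg²⁺ is withdrawn. The crypts may well lift during the imaging without changing my answer.

I'll use the plates as planned, divide each well's secreted GLP-1 by its count, compare ages within each mouse, and book the day with the better response.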